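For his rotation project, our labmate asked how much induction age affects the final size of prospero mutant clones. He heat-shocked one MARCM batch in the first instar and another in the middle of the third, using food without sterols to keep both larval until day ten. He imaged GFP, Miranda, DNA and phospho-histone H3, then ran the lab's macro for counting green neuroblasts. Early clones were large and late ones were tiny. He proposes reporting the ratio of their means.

A green cell appears in these images only if it has kept expressing its reporter. Early clones usually contain Chinmo-positive cells that sustain growth. Late clones rarely do, and after roughly a week many of their neuroblasts are quiescent-like, Miranda-positive and no longer green. The macro therefore probably shrinks the denominator most, exaggerating a real size difference.

I would ask him to hide GFP and rescore entire cords. Each connected group of surplus Miranda-positive cells, followed through the stack, counts as one clone, including cells with nuclear staining. Ordinary neuroblasts should be recognized by their isolated, predictable locations in day-ten controls on the same food, since they too shrink and sprout extensions with age.

He can then recompute the ratio from the full counts. With GFP restored, he should also report green cluster neuroblasts divided by all cluster neuroblasts, separately for each batch. One batch's fraction cannot correct the other.

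Equating clusters with clones has not been independently verified. He needs sparse induction, cluster-free uninduced controls, and totals with and without doubtful cells.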